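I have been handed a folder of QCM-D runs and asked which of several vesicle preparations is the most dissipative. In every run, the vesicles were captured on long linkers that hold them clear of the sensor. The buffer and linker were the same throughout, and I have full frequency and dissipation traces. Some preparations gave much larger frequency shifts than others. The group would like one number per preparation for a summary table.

My number has to be independent of how much bound. Endpoint ΔD/|Δf| won't do: with tethered particles, |Δf| tracks coverage while ΔD goes roughly as coverage^0.85, so double the binding looks about 10% less dissipative. Could I extrapolate the ratio to zero? No, it keeps climbing as |Δf|^−0.15, and my intercept would depend on the window I picked.

What I need is the prefactor in ΔD = a|Δf|^0.85. I'll use one overtone, near 35 MHz, with one normalization, and zero both signals just before binding. Then I'll bin the binding phase, leaving out the noisy start, so the plateau can't dominate. If the log–log slopes agree near 0.85, I'll average ln ΔD − 0.85 ln |Δf| for each run and exponentiate. I should get the same a over a window that all runs share. If the slopes disagree, I'll compare ΔD at equal |Δf|.

The table gets a, the exponent, the units and the range. I'll also ask for vesicle sizes, since bigger particles raise a without being softer.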